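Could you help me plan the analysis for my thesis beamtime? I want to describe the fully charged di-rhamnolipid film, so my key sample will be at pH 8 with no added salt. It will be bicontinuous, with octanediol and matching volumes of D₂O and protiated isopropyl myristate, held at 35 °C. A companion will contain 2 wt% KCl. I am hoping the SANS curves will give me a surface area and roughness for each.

Expect your key sample to yield neither number. At pH 8 without salt, a broad shoulder occupies the range where Porod scattering should be. Its origin is unknown, and correcting for multiple scattering leaves it in place.

1. Put your effort into the peaks. Teubner–Strey fits give the period d and correlation length ξ. Do correct the salt-free curve for multiple scattering, which otherwise depresses ξ.

2. Try I = Kq⁻⁴exp(−q²t²) on the background-subtracted tails and view q⁴exp(q²t²)I against q. Where the shoulder fills the range, withhold roughness and area.

3. The companion should show just traces of the shoulder at the highest q. Calculate its area as πφ(1−φ)K/Q, with invariant Q and oil fraction φ = 0.5, and compare it with the rough value 14φ(1−φ)/d. Call the area and t apparent, since even good di-rhamnolipid fits give low roughness and high area for the domain size.

Adding salt makes a different microemulsion, so the companion cannot stand in for your key sample. Write the chapter about how d and ξ differ between them.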